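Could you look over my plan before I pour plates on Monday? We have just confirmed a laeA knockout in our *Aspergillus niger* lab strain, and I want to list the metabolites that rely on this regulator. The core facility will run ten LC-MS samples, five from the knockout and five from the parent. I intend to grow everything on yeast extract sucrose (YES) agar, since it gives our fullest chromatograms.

Whether a metabolite needs LaeA depends on the growth medium. Your knockout can still make asperrubrol, atromentin and JBIR86 on YES, although all three require LaeA on Czapek yeast autolysate (CYA) agar. Those full chromatograms would leave them off your list.

Pour CYA on Monday, as it supports nearly as many compounds. Grow both strains in the dark at 25 °C for a week, extract three plugs from each plate, and compare peak areas. Label your conclusions as applying to CYA, and add YES later if you want to see the bypass.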